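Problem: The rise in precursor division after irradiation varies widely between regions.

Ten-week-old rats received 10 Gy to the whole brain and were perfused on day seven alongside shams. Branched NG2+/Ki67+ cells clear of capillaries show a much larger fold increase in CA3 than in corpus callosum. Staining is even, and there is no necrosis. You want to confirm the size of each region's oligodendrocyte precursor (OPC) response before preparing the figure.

The usual check is a blinded recount, but a second observer applying the same criteria repeats the same misidentification. Microglia in cycle can be both branched and NG2+ without any lesion, and this treatment makes them about eight times more numerous. They probably distort CA3 more, since gray matter starts with roughly a tenth as many dividing OPCs. OPC responses also truly differ by region, so the contrast may survive.

Remedy: Restain both groups for Ki67, NG2 and Iba1 simultaneously. CD68 detects too few microglia to serve. Using optical steps near 0.5 µm, read only the signal encircling each dividing nucleus. Remove every Iba1+ cell from the OPC count, and check separately that almost all NG2+/Iba1− cells express PDGFRα.

The overlap has no established value, so determine c, the Iba1+ share of NG2+/Ki67+ cells, for each region and group. Plot the original fold change × (1 − c_treated)/(1 − c_sham), alongside both dividing populations per cubic millimeter.

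If no tissue remains, label the figure "proliferating NG2+ cells, which may include OPCs and microglia."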